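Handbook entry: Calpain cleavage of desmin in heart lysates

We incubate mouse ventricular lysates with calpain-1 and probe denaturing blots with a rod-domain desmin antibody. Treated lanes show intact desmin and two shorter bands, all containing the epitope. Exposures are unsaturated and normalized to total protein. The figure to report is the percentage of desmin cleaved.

1. Digest purified desmin with tenfold steps of calpain, from 0.01 to 10 U/ml, so that each intermediate accumulates somewhere. Identify bands by mass spectrometry, because migration can mislead.

2. Run each digest for both Coomassie staining and blotting. This step matters most: an antibody can detect forms sharing its entire epitope with very different efficiencies, which exposure and loading controls cannot correct.

3. Within both methods' linear ranges, calculate each form's response, r = W/(C/M), from blot intensity W, stain intensity C at the same load, and sequence-calculated mass M. Treat r as approximate, since dye binding depends on composition.

4. Spike digest into already denatured lysate to verify the factors and find detection limits. Without those limits, a missing band is inconclusive.

5. Convert experimental intensities I into percentages of tracked forms with 100 × (I/r)/Σ(I/r), counting only forms that carry the epitope. Check the calculation against a separate stained digest. If the factors agree within error, raw fractions suffice.

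6. Change antibodies if a well-stained fragment barely blots, because correction would magnify noise.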